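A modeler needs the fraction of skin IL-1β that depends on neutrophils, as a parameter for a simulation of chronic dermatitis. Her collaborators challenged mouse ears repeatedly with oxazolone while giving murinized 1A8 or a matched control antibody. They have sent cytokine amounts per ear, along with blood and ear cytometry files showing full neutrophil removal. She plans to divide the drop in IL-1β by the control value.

Count monocytes per microliter of blood and per ear before estimating this parameter. Suppose, for simplicity, that output is Y = aN + bM + c, where N and M are neutrophil and monocyte numbers. Complete depletion gives

Y(control) − Y(depleted) = aN − bΔM.

The drop isolates aN only if the monocyte term vanishes. Murinized 1A8 can make ΔM positive, and because b is unknown, you cannot subtract that term. No typical rise is established. If you find one, repeat with another regimen, such as rat 1A8, confirming that ΔM is near zero and allowing for its incomplete neutrophil removal.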